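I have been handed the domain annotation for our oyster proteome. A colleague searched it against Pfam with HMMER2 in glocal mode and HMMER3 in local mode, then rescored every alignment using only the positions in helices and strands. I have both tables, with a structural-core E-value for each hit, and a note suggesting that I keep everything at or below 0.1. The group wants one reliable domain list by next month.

Does 0.1 mean the same thing in both tables? My instinct is to distrust HMMER2, because rescoring forgives its forced loop alignments. But I should expect the reverse: HMMER3's reported wrong-superfamily hits tend to look more significant, perhaps because they were already selected as high-scoring fragments. And 0.1 is loose for both, passing half or more of the wrong hits.

So I need two cutoffs, with HMMER3's probably 100 to 1,000 times smaller. That range has limited support, so I will measure it here.

I'll run SCOP sequences through both pipelines, map each superfamily to all its Pfam models, and label hits to other models negative. For each program, FPR(t) is the number of reported negatives with core E ≤ t divided by all its reported negatives. I'll choose each t to give 1%, then check errors and sensitivity on superfamilies I held back. Strong negatives deserve a look for real structural similarity.

My report needs counts too, since that 1% is not the share of accepted oyster domains that are wrong.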